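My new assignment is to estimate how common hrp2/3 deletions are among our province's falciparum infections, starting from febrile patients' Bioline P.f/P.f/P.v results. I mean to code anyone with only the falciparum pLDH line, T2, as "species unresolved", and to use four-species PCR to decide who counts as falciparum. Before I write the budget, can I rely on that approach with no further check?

Yes, I can rely on PCR for the species. I need it, because some malariae and ovale infections give T2 alone on this kit, mimicking deletions.

The coding rule has no demonstrated benefit by itself, and cases left unresolved could hide the very deletions I want. Labs also differ on this reaction, so I'll check our lots against PCR-confirmed malariae and ovale.

Patients will get treatment covering falciparum without waiting. I'll budget for the lot check, PCR on every T2-only sample and deletion genotyping of those confirmed as falciparum.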